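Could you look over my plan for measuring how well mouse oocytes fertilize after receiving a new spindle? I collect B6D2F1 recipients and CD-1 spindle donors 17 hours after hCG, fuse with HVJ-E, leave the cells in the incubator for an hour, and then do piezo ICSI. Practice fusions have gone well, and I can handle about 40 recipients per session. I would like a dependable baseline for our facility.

A baseline taken this way could blame reconstruction for losses caused by your schedule. Aspiration and fusion can activate oocytes even with HVJ-E, so some may enter anaphase during that hour without sperm. The most useful change is to inject first and transfer immediately, which can bring fertilization close to that of ICSI alone.

Take only as many cells as you can finish without pausing. Inject each intact recipient away from its spindle, then place it directly in 2.5 µM cytochalasin B for 5–10 minutes. Remove its spindle with a pipette of 15 µm inner diameter, and collect the CD-1 spindle with a 12 µm pipette. Dip half the karyoplast in HVJ-E for 40–60 seconds, insert it under the zona, and press for 3–5 minutes. Wash thoroughly after fusion, since leftover cytochalasin can block polar body extrusion.

Report zygotes with two pronuclei and a second polar body divided by all reconstructed oocytes, beside ICSI-only controls. Not every lab sees a benefit, so split each session between both orders at matched oocyte age until you have about 80 per order.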